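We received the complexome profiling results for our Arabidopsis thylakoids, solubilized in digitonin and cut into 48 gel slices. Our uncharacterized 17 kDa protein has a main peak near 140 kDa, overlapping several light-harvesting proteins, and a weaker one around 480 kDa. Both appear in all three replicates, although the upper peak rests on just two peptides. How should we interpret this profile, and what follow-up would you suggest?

Your protein may belong to a complex of roughly 140 kDa, but the overlap is only weak evidence that it binds light-harvesting proteins. LHCII trimers dominate that region, and unrelated proteins comigrate with them. If it sits in the membrane, bound digitonin and lipid could also make it run far above its mass without a partner. The 480 kDa peak is credible given three replicates, though provisional, and could represent a larger assembly or association with a photosystem.

Start with the data you have. Check that both peptides are unique, have good spectra and also appear in the main peak, and that they were identified directly in each replicate rather than matched between runs. Then correlate whole profiles, looking especially for proteins sharing both peaks. Compare iBAQ values for a rough idea of stoichiometry, and calibrate masses against known thylakoid complexes, since soluble markers mislead. Also check for predicted transmembrane segments, especially a chlorophyll-binding helix, which would suggest an LHC-like protein.

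At the bench, I'd compare digitonin with 1% dodecyl maltoside, followed by second-dimension SDS-PAGE and immunoblotting, to see which candidates keep tracking with your protein. Detergent and lipid effects vary and may be small here. To check, run purified protein, if you can make it, in matching digitonin and thylakoid lipids. A band at 140 kDa would mean that peak needs no partner. The strongest next step is immunoprecipitation and mass spectrometry from digitonin extracts, using an antibody or a complemented tagged line. Include a knockout or untagged control, because LHCII is a common contaminant.

Order insertion lines now so you can test whether candidate partners shift without your protein. If you lack an antibody or tag, profile chlorina1, which has very little LHCII. An unchanged 140 kDa peak there would argue against LHCII binding.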